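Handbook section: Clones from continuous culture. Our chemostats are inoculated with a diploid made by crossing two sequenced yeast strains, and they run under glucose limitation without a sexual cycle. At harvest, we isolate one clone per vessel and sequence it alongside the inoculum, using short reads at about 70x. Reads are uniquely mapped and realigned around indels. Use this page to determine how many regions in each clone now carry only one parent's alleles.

Most people start by counting every pair or trio of homozygous SNPs. Neighboring sites share reads and alignment mistakes, however, so diploid miscalls can produce such runs even at 70x. Across tens of thousands of markers, occasional errors can rival real events.

1. Keep sites heterozygous in the inoculum and callable in every clone, so that vessels are comparable.
2. Find same-parent homozygous runs and inspect their depth, because deletions also remove alleles.
3. Require ten SNPs per run before merging, so that weak calls cannot support each other. Leave shorter runs uncounted unless independently confirmed.
4. Sequence all four spores of a tetrad from several clones, because haploids are easier to genotype. Real loss gives 4:0, whereas 2:2 or occasionally 3:1 reveals retained heterozygosity.
5. Divide contradicted runs by tested runs at each SNP count. Apply to all clones the lowest threshold at and above which none fails. This matters because ten rests on limited evidence.
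6. Report totals at several thresholds, since filtering also removes real short conversions.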